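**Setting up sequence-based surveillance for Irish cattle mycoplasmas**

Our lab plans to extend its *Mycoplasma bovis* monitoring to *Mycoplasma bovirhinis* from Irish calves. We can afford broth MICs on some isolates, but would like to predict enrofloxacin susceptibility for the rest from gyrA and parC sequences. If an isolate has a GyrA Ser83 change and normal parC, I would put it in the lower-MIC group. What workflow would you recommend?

**Best answer**

Add a third target, parC′, before assigning that isolate. In Japan, most *M. bovirhinis* field isolates carry this divergent homolog, usually beside ordinary parC. Sequencing only your two genes misses about half of the double mutants there, because their Ser80 change is in parC′ alone. Together with a GyrA Ser83 change, it goes with enrofloxacin MICs of around 8 µg/mL or higher. Whether Irish populations behave alike is unsettled, so work on the assumption that the homolog may be present.

1. Clone each isolate and prepare DNA from a log-phase culture. Mixed single mutants could otherwise look like one double mutant.
2. Set up separate gyrA, parC and parC′ reactions, each with primers specific to its resistance-determining region. Include PG43T for parC, HAZ2616 for parC′, and water.
3. With PrimeSTAR GXL, run 35 cycles of 98°C for 10 s, 60°C for 15 s and 68°C for 60 s/kb.
4. Clean up the amplicons and sequence them using the same primers.
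5. Score GyrA Ser83 and Ser80 in both homologs. Those are *E. coli* numbers, equivalent to GyrA 141 and ParC 87 in the type strain.
6. Spend part of your MIC budget on isolates with a GyrA Ser83 change and wild-type parC, and compare parC′ in a few with high MICs and a few with low ones.

The last step matters because ParC′, though probably an alternative topoisomerase IV subunit, could instead be marking Japanese lineages that carry some other determinant. Should Ser80 changes fail to track your high MICs, report measured MICs and look for other mechanisms.

If the Japanese pattern carries over, you will find the changes in the high-MIC group. On that result, keep all three reactions in routine surveillance and predict low susceptibility from altered GyrA Ser83 plus altered Ser80 in either homolog.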